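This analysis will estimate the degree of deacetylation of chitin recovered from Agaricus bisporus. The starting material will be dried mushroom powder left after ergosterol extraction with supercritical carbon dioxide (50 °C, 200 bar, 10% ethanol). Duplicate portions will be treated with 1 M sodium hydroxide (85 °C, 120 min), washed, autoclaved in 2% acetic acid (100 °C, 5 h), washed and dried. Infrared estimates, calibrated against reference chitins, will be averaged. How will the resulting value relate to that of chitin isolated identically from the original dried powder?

I am comparing two powders that differ only in one pretreatment, so I first ask whether that step could remove acetyl groups. They are held by amide bonds, which normally need something like 40 to 50% sodium hydroxide and heat for extensive cleavage. Carbon dioxide can acidify residual moisture to roughly pH 3, but that acidity with ethanol at 50 °C should cleave a negligible fraction.

Could the pretreatment instead open the walls to the later alkali? Lipid removal and depressurisation might improve wetting and porosity. For that to matter, access would have to limit deacetylation, yet 1 M hydroxide is only about 4% and deacetylates chitin slowly at 85 °C even where it has access. Two hours in it will also swell the walls and strip lipid and protein from both powders, largely erasing any head start. I would not expect these mild carbon dioxide conditions to disrupt the chitin crystallites, and both samples then lose any acid-soluble chitosan in the same acetic acid step.

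I also wonder whether the infrared error really cancels. Mushroom chitin retains β-glucan, which adds to the hydroxyl and sugar bands without adding amide, so calibration against purer chitins can overstate deacetylation. That could bias the absolute value considerably, but it would distort this comparison only if the two residues kept different proportions of glucan. Carbon dioxide with ethanol extracts sterols, lipids and other small molecules, leaving wall polysaccharides behind, and the much harsher shared isolation sets the final composition. I therefore expect about the same bias in each.

I expect the two values to be essentially the same, within infrared scatter of roughly a few percentage points, with no meaningful shift caused by ergosterol extraction. I would report both as apparent degrees of deacetylation of a chitin-glucan residue, with the comparison being more reliable than either absolute number.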